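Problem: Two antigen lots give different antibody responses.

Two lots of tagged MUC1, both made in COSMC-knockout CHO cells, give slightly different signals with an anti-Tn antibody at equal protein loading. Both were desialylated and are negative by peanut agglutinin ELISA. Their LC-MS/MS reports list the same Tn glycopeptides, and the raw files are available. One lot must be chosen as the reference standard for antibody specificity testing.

Declaring the lots equivalent from these reports could certify a mixed antigen as pure Tn. Removing the chaperone COSMC leaves the core 1 synthase gene intact, and minor Gal-GalNAc can persist below the ELISA's detection limit. A search restricted to Tn cannot report it. This is not seen in every laboratory, so test each lot before blaming it for the binding difference.

1. Reprocess both files with Hex1HexNAc1 (+365.1322 Da) as well as HexNAc (+203.0794 Da) variable on serine and threonine. This is the essential step. Let both occur together, with enough modifications to occupy all sites.
2. Confirm new matches through the m/z 366.140 oxonium ion and a precursor mass 162.0528 Da above the all-Tn counterpart.
3. If the digests were enriched on VVA, repeat with material purified only through the tag, since VVA can hide core 1.
4. Compare the lots peptide by peptide, treating intensity ratios as approximate.

Prefer the lot with less core 1, and document any that remains. If the standard must contain none, remake it in C1GALT1-knockout cells and confirm by MS.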